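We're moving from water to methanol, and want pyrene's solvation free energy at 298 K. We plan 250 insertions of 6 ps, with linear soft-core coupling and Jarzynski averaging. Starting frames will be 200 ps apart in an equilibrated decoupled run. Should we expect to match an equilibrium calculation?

Frame correlation would be the standard objection, but 200 ps is ample for methanol. The switch itself is short, though, for something that must shift several neighbours at once. When forcing outpaces rearrangement, the response comes late and energy is lost as heat.

Water behaves this way around bulky solutes, and I suspect that methanol will likewise linger inside pyrene. Your estimate would then be too positive, understating solvation.

Pilot enveloping distribution sampling alongside your protocol, keeping soft cores in both. Obtain the mean μ and standard deviation σ of the coupled-minus-decoupled energy in the decoupled (A) and coupled (B) ensembles. Ramp the offset linearly from μ_A to μ_B, with smoothness s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). In water, negative s steers stragglers toward the offset and opens the cavity earlier.

Run both directions, counting the offset's change as work. If the benefit carries over, (⟨W_forward⟩ + ⟨W_backward⟩)/2 should fall. In that case adopt it, use Bennett's estimator, and add μ_B to the insertion result.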